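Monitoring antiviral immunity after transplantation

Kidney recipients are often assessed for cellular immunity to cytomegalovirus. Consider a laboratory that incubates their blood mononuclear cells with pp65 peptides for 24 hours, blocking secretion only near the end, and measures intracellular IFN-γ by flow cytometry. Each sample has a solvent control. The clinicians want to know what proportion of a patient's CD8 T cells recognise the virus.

Over a day, IFN-γ released by peptide-specific cells can recruit mucosal-associated invariant T (MAIT), γδ and NK cells until these outnumber the true producers. The solvent well lacks that trigger, so subtraction fails, and recruited cells also express CD69.

Select live CD3+ singlets, discard TCRγδ+ and Vα7.2+CD161-high events, and only then gate CD8 and IFN-γ. Subtract the control, gated likewise. Alternatively, end the incubation at about eight hours.

The effect is known from SARS-CoV-2 spike peptides. Establish its size for pp65 by comparing both durations.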